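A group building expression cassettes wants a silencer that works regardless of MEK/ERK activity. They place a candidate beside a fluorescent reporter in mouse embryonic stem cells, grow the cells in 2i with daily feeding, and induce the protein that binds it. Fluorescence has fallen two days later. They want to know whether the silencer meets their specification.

Accepting silencing in 2i assumes ERK stays off, yet CHIR99021 restores phospho-ERK from roughly 8 hours after feeding, despite 1 µM PD0325901 and without induction.

Fluorescence reflects accumulated expression, so each day contributes about 24 − 8 = 16 hours with ERK active. Removing CHIR removes those hours. Therefore, measure 1 − (induced/uninduced) in serum/LIF with PD0325901 alone, which abolishes the Nanog autorepression that 2i permits. Findings vary between laboratories, so blot phospho-ERK across both days, and accept the silencer only if it works under continuous suppression.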